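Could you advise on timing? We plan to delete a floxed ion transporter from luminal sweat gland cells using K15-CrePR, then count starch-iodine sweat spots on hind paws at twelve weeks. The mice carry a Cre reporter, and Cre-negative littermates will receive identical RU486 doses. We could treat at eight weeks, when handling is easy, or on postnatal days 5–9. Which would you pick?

Most people would worry about RU486's hormonal effects, but your identically dosed littermates cover that. What catches my eye is that a single promoter decides which cells lose the gene, at whichever age you choose. A tag that is exclusive at one stage may be shared at another, and the bystanders' behaviour then gets assigned to the target. Beads meant to pull astrocytes from young mouse brain also collect myelin-lineage cells, probably through a shared antigen, and their transcripts pass as astrocytic.

Your bystanders would be the contractile myoepithelial cells around the coil. If they lost the transporter too, you could blame reduced sweating on luminal secretion when the fault lay in the outer layer.

Choose days 5–9. K15 activity seems to broaden as these glands mature, so early induction can be luminal-only while adult induction can hit both layers, even with just two days of drug. Not every lab finds the same, so pilot both ages with your reporter. Dose pups daily, collect some at day 22, and stain for K8 and smooth muscle actin. Look for luminal labelling well above vehicle controls and next to none in myoepithelium. Confirm loss of the transporter itself, then let the others reach twelve weeks without more RU486.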